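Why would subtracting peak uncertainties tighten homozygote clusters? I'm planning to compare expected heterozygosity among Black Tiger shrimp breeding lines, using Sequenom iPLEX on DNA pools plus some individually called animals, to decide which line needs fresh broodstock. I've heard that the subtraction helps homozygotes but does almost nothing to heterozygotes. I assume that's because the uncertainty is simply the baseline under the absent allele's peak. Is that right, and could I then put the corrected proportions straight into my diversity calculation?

The effect is real in these shrimp: homozygote clusters can shrink markedly while heterozygotes barely move. Removing baseline noise at the absent allele is a plausible explanation, but it hasn't been established.

Don't treat the resulting proportions as frequencies, though. Some homozygote means remain about a quarter of the scale from their ideal ends, so a line fixed for one allele could look comfortably diverse. Correcting only for heterozygote imbalance won't repair that.

For both animals and pools, take x = area_A − uncertainty_A and y = area_B − uncertainty_B. You can discard assays with x + y below 3. Zero any remaining negatives and compute p = atan2(y, x)/(π/2) in radians. At each SNP, map the called animals' AA, AB and BB means to 0, 0.5 and 1, then interpolate each pool's frequency f, clamping at the ends.

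Subtraction could erase faint real peaks, so if rare alleles will influence your choice, calibrate a pool of genotyped animals both ways. Keep subtraction if separation improves without extra pool error, and otherwise use raw areas. Then rank your lines by average 2f(1 − f) across well-separated SNPs.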